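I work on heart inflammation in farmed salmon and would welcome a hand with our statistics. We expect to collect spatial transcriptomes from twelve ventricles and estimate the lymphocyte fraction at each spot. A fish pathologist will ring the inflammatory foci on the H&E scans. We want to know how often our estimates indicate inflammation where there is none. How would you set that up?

In human breast cancer, outlines can miss real infiltrates, turning correct calls into false positives. For salmon heart, treat their completeness as unknown.

Keep ringed foci positive. Choose unringed spots predicted above the upper quartile plus 1.5 interquartile ranges, then add as many random spots from the same slide and some ringed ones. Give shuffled 100 × 100 micron H&E crops to a second pathologist for infiltration grades of 1–3, withholding groups, predictions and rings. Test whether candidates outgrade random spots by one-sided Wilcoxon rank-sum. Tally false alarms afterward, leaving out confirmed infiltrates.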